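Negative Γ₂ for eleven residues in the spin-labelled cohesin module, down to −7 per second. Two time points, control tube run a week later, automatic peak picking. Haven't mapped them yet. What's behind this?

A true PRE cannot be negative, so my first suspect is a mismatch between the tubes, with the week-old control relaxing faster. Map the eleven residues and inspect their peaks in all four spectra, since the pattern should separate these causes:

1. The control may have aged or differed in concentration or buffer. A cluster, especially with shift changes, suggests local exchange or self-association, so compare pH and any added calcium. A negative baseline across distant residues points to aggregation, viscosity or temperature. Either needs a better matched control.
2. The picker may have chosen a neighbour or a noise spike. Suspect this if the residues are scattered and their peaks crowded, and remeasure heights using one curated list.
3. The second time point may be too weak. With a 10 ms separation, a 7% error in one intensity gives about 7 per second. Propagate the spectral noise, and treat values within two standard errors of zero as zero.

Unless repicking or noise explains it, rerun the paramagnetic sample, add about five equivalents of fresh, pH-matched ascorbate, and remeasure in the same tube once reduction is complete. Interleave the delays and separate them by roughly the inverse of the paramagnetic R₂, often 15 to 30 ms.

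Don't just delete the negatives, because a mismatched control could be shrinking your positive PREs too.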